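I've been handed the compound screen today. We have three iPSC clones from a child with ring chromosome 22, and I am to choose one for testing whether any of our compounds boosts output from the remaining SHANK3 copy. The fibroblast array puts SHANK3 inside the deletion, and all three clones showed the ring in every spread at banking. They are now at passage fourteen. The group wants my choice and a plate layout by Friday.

My screen assumes these cells still have one SHANK3 copy, and neither record establishes that. Rings in iPSCs can shed large segments and still look like rings, however stable the fibroblasts were. Cells can also drop the ring and duplicate the normal homologue, restoring two copies. I'll run a SNP copy-number array on each clone now, convert log2 ratios with C = 2 × 2^L, and check for chromosome-wide homozygosity. I'll choose a clone that matches the donor, then array DNA from the screening harvest too, because one more passage could change it.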